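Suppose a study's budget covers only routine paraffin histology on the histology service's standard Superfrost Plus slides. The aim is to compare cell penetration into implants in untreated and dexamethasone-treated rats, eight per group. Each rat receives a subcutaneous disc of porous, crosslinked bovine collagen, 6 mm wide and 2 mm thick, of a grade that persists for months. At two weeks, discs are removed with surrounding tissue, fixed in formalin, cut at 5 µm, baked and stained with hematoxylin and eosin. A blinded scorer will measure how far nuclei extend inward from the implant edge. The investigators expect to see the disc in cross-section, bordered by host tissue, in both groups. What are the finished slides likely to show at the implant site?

The first issue is whether the disc is still present at removal. A crosslinked grade that persists for months should remain largely intact at two weeks, even in untreated rats with the stronger inflammatory response.

It must then survive processing. Alcohols, xylene and hot paraffin can dissolve or distort some synthetic scaffolds, but collagen is an insoluble protein network that formalin stabilizes further. A porous piece 2 mm thick is readily infiltrated with wax and should cut at 5 µm much like dermis.

Retention on the slide could matter more, because dexamethasone is expected to reduce ingrowth, leaving less host tissue to hold the treated discs together. However, the struts are interconnected, wax supports the empty pores during cutting, and the sections are baked onto adhesive slides. Routine hematoxylin and eosin staining also involves no heated retrieval or protease step to lift them. Occasional tears are possible, but wholesale loss in one group is unlikely.

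Finally, the edge must be equally recognizable in both groups. Collagen takes up eosin whether or not cells have entered it, and its coarse pore walls differ from fine new host matrix. A thin capsule or a shrinkage cleft therefore would not remove the reference line, which belongs to the implant itself. Dehydration will shorten absolute distances somewhat, but is unlikely to mimic a substantial difference in penetration.

The slides should thus show a pink, porous collagen lattice in cross-section, bordered by host tissue, with blue-purple nuclei extending inward and probably some macrophages and giant cells at the margin. Treated rats are expected to show a thinner surrounding reaction and shallower penetration, although that remains to be measured. The study can go ahead as planned.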